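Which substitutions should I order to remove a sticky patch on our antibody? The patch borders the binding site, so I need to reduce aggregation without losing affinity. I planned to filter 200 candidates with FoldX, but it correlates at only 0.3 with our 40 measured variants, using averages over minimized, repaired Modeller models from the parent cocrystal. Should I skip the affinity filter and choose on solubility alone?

You may be discarding a usable filter, because that correlation also tests Modeller. Its models can share errors that survive cleanup and averaging. Remodel your measured variants and parent in Rosetta, about twenty models each, leaving template, minimization and FoldX preparation unchanged. Correlate mean scores with RT ln Kd, and compare builders by resampling variants. The gain can be large, though it is not widely established, so verify it on held-out measurements. If it holds, filter all 200 using that same builder and score, and order a generous, varied selection.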